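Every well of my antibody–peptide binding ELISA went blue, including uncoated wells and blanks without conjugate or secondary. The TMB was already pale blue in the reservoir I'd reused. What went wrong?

Your TMB was almost certainly contaminated in the reused reservoir, most likely by leftover HRP secondary. It should be essentially colourless, so it was reacting before it reached the plate, which explains the blue blanks. Bleach or metal residues can do the same. This plate can't be interpreted, but it gives you no reason to doubt your conjugate.

Before repeating, pour a little TMB from the bottle into a clean tube and leave it in the dark for 15 minutes.

- If it stays colourless, the reservoir was the culprit and the stock is fine. Add a little diluted secondary to that tube to confirm that it still turns blue.
- If it is blue or turns blue by itself, the stock is contaminated or degraded too, so open a new bottle.

For the rerun, use a new disposable reservoir and fresh tips. Pour out only what you need just before use, keep it out of bright light, and never return leftovers to the bottle. Labelling the HRP and TMB reservoirs helps prevent a repeat.

Keep your other conditions the same, and include substrate-only and secondary-only wells. Substrate-only wells should read below about 0.1 at 450 nm after stopping. If those are clean but the secondary-only wells develop colour, increase to five washes and dilute the secondary further.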